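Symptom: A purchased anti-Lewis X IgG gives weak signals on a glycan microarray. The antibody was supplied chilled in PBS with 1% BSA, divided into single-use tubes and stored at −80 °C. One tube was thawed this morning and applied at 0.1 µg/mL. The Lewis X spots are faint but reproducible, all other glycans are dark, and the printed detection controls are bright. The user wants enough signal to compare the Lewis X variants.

Likely cause: The antibody is too dilute.

Storage deserves suspicion when IgG has been frozen in plain buffer, where it can gain false binding despite a normal size-exclusion trace. This stock already contained 1% BSA when it was frozen, which limits that damage, and it was thawed only once. It has also gained no unexpected binding. Treat this as an ordinary titration problem.

1. Check the dilution arithmetic against the concentration on the supplier's label. Absorbance would mostly measure the BSA.
2. Apply 0.1, 0.3, 1, 3 and 10 µg/mL to separate wells in the usual binding buffer, and include a secondary-only well.
3. Keep incubation, washing and scanner settings constant. The bright detection controls suggest that the secondary reagent and scanner are working.
4. Subtract background, average replicates, and compare the variants at concentrations that give clear, unsaturated signals.

If the spots remain faint throughout, test the printed glycans with another known Lewis X binder. The storage procedure needs no change.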